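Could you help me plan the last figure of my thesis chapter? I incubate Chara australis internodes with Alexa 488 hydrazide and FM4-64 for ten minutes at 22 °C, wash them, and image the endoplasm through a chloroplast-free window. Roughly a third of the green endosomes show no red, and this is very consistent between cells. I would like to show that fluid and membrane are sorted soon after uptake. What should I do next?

An endosome's colours depend on which dyes were at the plasma membrane when its vesicles formed, and dyes added together may cross a wall at different rates. Such a lag would recur in every cell, so consistency cannot establish sorting. Your figure needs a condition in which both dyes arrive before uptake begins.

1. Cool windowed internodes in artificial fresh water for ten minutes to halt endocytosis.
2. Apply 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for 45 minutes on ice. This is the decisive step, because diffusion continues while budding is stopped.
3. Wash ice-cold for ten minutes, and confirm that a cell viewed immediately has no internal puncta.
4. Chase at room temperature for about 40 minutes, doing likewise with warm-pulsed cells.
5. Plot, per cell, the percentage of green endosomes that are also red.

If nearly all become double-labelled, describe your original mismatch as a probable staining or detection effect. Otherwise, extend cold loading to a plateau and examine detection limits before arguing for sorting. The wall explanation rests on limited evidence, so show both conditions.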